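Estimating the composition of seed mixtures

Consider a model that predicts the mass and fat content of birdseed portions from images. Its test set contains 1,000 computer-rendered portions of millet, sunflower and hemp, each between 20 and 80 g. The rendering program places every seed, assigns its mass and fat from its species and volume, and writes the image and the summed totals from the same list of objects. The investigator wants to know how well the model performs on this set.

Totals summed from components can mislead when a component was recorded wrongly. A mistyped weight makes the label describe food that was never in the picture, and a few gross mistakes can dominate agreement limits. Such data call for an ingredient audit and for scoring against both original and corrected labels.

Here, however, one object list generates both image and label. Nobody reads a balance or transcribes a weight, and every portion lies within a plausible range. There are no recording slips to correct, so a single ordinary evaluation is appropriate.

For each target, calculate d as prediction minus reference. Report the mean absolute error, mean(|d|), and express it as a percentage by dividing by the mean reference and multiplying by 100. Give the bias, mean(d), with Bland–Altman limits of mean(d) ± 1.96 × SD(d). Plot each difference against the average of its pair to see whether error grows with portion size.

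Large residuals count as model errors and remain in the analysis. The conclusions apply to rendered images, and real photographs would need their own test.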